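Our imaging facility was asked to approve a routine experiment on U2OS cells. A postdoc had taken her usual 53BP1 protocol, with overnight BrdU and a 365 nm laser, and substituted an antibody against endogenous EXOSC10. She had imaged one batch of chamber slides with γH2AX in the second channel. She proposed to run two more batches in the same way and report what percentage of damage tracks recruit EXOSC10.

The protocol needs one important change. EXOSC10 is concentrated in nucleoli, which dominate the picture and probably limit how much can reach a track. Her percentage is therefore likely to be too low, however many batches she runs. She should release the protein with low-dose actinomycin D before irradiating, as follows.

1. Look at undamaged U2OS cells to confirm that the staining is mainly nucleolar. The drug is unnecessary otherwise.
2. Establish the dose. The starting point is 40 nM for one hour, but the evidence is qualitative and from HeLa cells. Titrate in unirradiated U2OS cells to the lowest concentration that dims nucleoli and brightens the nucleoplasm.
3. Keep that dose selective for RNA polymerase I. Recruitment appears to depend on polymerase II, and is impaired by 8 µM actinomycin D for an hour or 10 µM triptolide for 30 minutes. Continued ethynyl uridine incorporation in the nucleoplasm is a useful check.
4. Sensitize overnight with 10 µM BrdU.
5. Add actinomycin D one hour ahead of the laser. For 40 nM, dilute 2 µL of 40 µM stock into 2 mL of medium. Start the slides at intervals to match their exposure, and include the drug in any medium change. Any conditions she compares need equivalent release.
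6. Irradiate, fix 30 minutes later, and stain for EXOSC10 and γH2AX. Earlier times can be added alongside.
7. Prepare two controls. Drug without laser reveals background γH2AX, which matters because actinomycin D intercalates and stresses nucleoli. Laser without drug shows what the pretreatment contributes.
8. In 20–30 cells per preparation, across three experiments, calculate 100 times the number of EXOSC10-positive γH2AX tracks divided by all γH2AX tracks.

Her report should note that enlarging the free pool may alter track brightness and kinetics. Her 53BP1 work, and any RPA, RAD51 or repair-efficiency assays, should remain free of the pretreatment.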